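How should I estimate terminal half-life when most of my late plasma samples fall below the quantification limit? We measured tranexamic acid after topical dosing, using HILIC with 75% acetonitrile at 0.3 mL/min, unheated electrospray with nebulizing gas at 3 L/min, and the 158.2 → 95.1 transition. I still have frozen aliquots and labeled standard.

The usual move is to fit the remaining points, but that can mistake distribution for elimination. Try recovering the tail first. Your gas and LC flows may be shifting most signal into the acetonitrile adduct, which can survive strong drying. Scan through the column, and if 199.3 dominates, quantify with 199.3 → 95.1 against the labeled standard's adduct at fixed settings. The limit could fall roughly sixfold, although evidence across instruments is lacking. Verify accuracy within ±20% and CV at most 20% there, then reassay your aliquots and fit the half-life.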